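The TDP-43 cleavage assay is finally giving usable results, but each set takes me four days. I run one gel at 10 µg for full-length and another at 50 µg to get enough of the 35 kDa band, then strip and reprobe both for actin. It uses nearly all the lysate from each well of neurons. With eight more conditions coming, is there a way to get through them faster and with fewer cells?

Yes. Run one gel per set, read both bands from the same lane with near-infrared fluorescent secondaries, and replace actin with a total protein stain. Fluorescence has enough linear range to capture a strong 43 kDa band and a faint fragment together, and losing the strip and reprobe should bring you down to about a day and a half.

Start at 20 µg on a 12% gel and transfer to low-fluorescence PVDF. Stain and image total protein before blocking, incubate overnight with your current primary, then use an 800 nm secondary at about 1:15,000 for an hour. Report the 35 kDa band relative to full-length in each lane, which cancels out loading differences. Total protein is then only needed to compare the amount of each species between samples.

Before committing the eight conditions, run 5, 10, 20, 30 and 50 µg of pooled leftover lysate. Choose the lowest load at which the fragment is clearly above background and both bands scale with input. If 20 µg works, you have cut lysate use by two thirds. Narrow wells concentrate the signal further, and a 26-well midi gel will hold the whole set. Lyse in a small volume so the sample fits, and include a pooled reference on every gel.

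If the fragment still needs a heavy load and your primary is Proteintech 10782-2-AP, try mouse monoclonal Abcam ab57105 at 1:1,000. The Proteintech antibody can detect full-length well but the endogenous fragment poorly. This varies between labs, so compare them on your pooled lysate before switching.

If you have no fluorescence scanner, take short and long ECL exposures of one membrane on a digital imager, using a long-duration substrate. Quantify each band from an exposure where it is unsaturated, normalising to the reference lane. If no single load keeps both bands linear, run your two loads side by side on one gel, which still saves the time.

If cells remain the real limit, ask whether a core facility has a capillary system such as Jess. It uses roughly 1 to 3 µg per sample and runs about 24 samples in three hours, though you would need to confirm that your antibody works and the fragment resolves from full-length.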